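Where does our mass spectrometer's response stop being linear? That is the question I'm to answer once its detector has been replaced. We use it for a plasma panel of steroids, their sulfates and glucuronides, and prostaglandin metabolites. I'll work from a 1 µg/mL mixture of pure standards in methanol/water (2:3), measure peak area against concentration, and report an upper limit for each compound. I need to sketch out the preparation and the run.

Does anything need pretreating? When this panel is recovered from spiked, stripped plasma through precipitation and solid-phase extraction, phosphoric acid costs recovery and a brief proteinase K digestion improves it. My starting material, though, is a clean solution ready for injection. It contains no protein and will go through neither precipitation nor a sorbent. An ordinary dilution series is all this job requires.

1. I'll let the mixture reach room temperature with its cap on, vortex it, and prepare methanol/water (2:3) as the diluent.
2. I'll make 1 mL each of 500, 250, 100 and 50 ng/mL by bringing 500, 250, 100 and 50 µL of stock to volume. The stock itself will be the top level.
3. From the 100 ng/mL solution, I'll bring 100, 50 and 10 µL to 1 mL, giving 10, 5 and 1 ng/mL. Each level goes into an autosampler vial, and plain diluent serves as the blank.
4. I'll equilibrate the system using our normal gradient, source settings and injection volume.
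5. I'll inject the blank, then each level in triplicate from lowest to highest, and finish with another blank.
6. I'll integrate the peaks consistently and plot mean area against concentration for every compound.
7. I'll fit a line through the lower levels that give well-defined peaks, using our usual weighting. For each higher level, I'll calculate percent deviation as 100 × (observed area − predicted area) / predicted area. Saturation will appear as an increasingly negative deviation.

For each compound, I'll report the highest concentration up to which the response stays within our normal linearity tolerance, writing "at least 1000 ng/mL" where the whole series passes. I'll book the instrument, make the dilutions that morning and inject them as they are.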